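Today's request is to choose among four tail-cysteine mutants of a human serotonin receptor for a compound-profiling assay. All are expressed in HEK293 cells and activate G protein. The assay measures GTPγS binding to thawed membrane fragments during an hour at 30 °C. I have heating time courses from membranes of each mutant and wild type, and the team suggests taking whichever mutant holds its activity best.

Is there any reason to distrust that ranking? There would be if we were going to purify the receptor. Removing a palmitoylated cysteine can leave membrane stability intact while undermining stability in detergent, and a poor performer in membranes can turn out fine once purified. That situation calls for comparing all candidates in the final detergent and mapping the lipid.

Our assay uses membrane fragments, though. The receptor stays in its bilayer from harvest to readout, so the heating data describe the very material we will use. The team's suggestion is right, and I will proceed normally.

1. I will confirm that the membranes were prepared alike and heated with the same buffer, ligand and protein concentration.

2. For each time point, I will subtract background and divide by the corrected activity of that construct's unheated sample. This gives A(t)/A(0) and keeps high expression from passing for high stability.

3. I will check that wild type decayed enough for differences to show. If all the curves are flat, I will repeat the heating at a higher temperature, collecting aliquots on ice.

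4. I will rank the mutants by retained activity. Where the gap is no larger than the scatter between replicates, I will call it a tie and prefer the stronger agonist signal over background.

5. I will thaw a fresh aliquot of the winner, hold it for an hour at 30 °C in assay buffer, and confirm that it still responds properly to our reference agonist.

6. I will then request the large membrane batch and freeze it in single-use portions.

Purifying five proteins would tell me about an environment this assay never uses, and locating palmitate would not alter the choice. Any effect a substitution has on stability in membranes is already part of what we measured.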